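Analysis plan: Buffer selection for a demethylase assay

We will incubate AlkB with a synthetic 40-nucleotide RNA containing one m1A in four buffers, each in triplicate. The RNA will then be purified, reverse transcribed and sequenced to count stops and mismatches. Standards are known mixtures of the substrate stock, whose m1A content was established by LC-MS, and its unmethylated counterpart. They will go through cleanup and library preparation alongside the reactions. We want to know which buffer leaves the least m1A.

The standards and the samples are the same RNA molecule, read at the same position under the same conditions. An ordinary standard curve is therefore appropriate.

Stop and mismatch signals mislead when different sites are compared, or when a short oligonucleotide is used to calibrate native RNA. Reverse transcriptase can copy m1A correctly at a rate that varies by site despite similar flanks, so a weaker signal need not mean less methylation. Here the template never changes, and purification removes the test buffers before copying. We will proceed as follows.

1. We will prepare standards containing 0, 25, 50, 75 and 100% substrate stock, and assign their methylated fractions using its measured m1A content. Standards and samples will enter reverse transcription at equal concentrations.

2. For each library, we will calculate a, the fraction of reads covering the 3′ neighbour that terminate there, and m, the fraction mismatched among reads covering the site. The total signal will be s = a + (1 − a)m.

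3. We will fit s = b + kf to the standards, where f is the methylated fraction and b is background. The slope k already accounts for m1A that is copied without a trace. We will inspect residuals and use an empirical curve if the response bends.

4. We will convert each reaction's signal using f = (s − b)/k, reporting values only within the calibrated range.

5. We will include enzyme-free incubations in each buffer to identify any chemical loss of m1A.

6. We will compare the remaining fractions by one-way analysis of variance and report pairwise differences with adjusted confidence intervals.

The buffer leaving the least m1A will be selected, provided its enzyme-free control is stable. Individual reactions need no further LC-MS measurement.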